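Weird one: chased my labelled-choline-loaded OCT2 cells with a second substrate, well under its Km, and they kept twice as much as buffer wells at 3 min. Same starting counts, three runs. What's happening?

My best bet is trans-inhibition, with the second substrate entering through OCT2 and competing with choline for the way out. Membrane potential can concentrate a cation tenfold or more inside the cell, so being below Km in the bath doesn't mean low occupancy at the inner face.

The next possibility is that it holds the transporter in a slowly cycling state. Substrates only accelerate efflux if the loaded carrier returns faster than the empty one. This needs substantial occupancy, but OCT2 affinities depend on the substrate pairing and assay conditions, so your Km may understate how tightly it binds. Less likely, the stock brings a solvent or pH change that slows efflux, which a matched vehicle control will settle.

To separate these, run efflux at 0, 15, 30, 60 and 180 seconds, with the compound at 0.1, 1 and 10 times Km. Include vehicle, 1 mM unlabelled choline as the exchange control, a blocker such as 100 µM quinidine, and empty-vector cells. Count both medium and cells to check recovery. Inhibition that develops after a lag and persists after a quick rinse favours competition from inside, while an immediate effect favours slow cycling or tight external binding. Very fast entry could blur that distinction. If retention also rises in empty-vector cells, look at endogenous choline transport or metabolism.

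Keep loading to a few minutes, because choline kinase traps label as phosphocholine, and compare initial efflux rates after subtracting that trapped fraction. If the curves remain ambiguous, repeat with labelled MPP+, which avoids the metabolism problem, and measure the second substrate in the cells by LC-MS. If this is a counterflow screen, don't score the compound as a non-substrate, since transported compounds can fail to stimulate efflux.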